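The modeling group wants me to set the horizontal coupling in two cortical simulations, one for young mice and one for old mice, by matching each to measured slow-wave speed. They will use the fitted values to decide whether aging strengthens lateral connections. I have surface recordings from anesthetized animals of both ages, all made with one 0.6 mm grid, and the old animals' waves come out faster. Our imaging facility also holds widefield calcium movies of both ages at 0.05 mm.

These speeds arise when a front passes scattered contacts and software inverts the gradient of its arrival times. Any bends between contacts get averaged, and gradients facing different ways partly cancel. A complicated wave therefore comes out fast and planar. If aging fragments waves, I could fit stronger coupling to cortex that actually conducts more slowly. A shared grid, good plane fits, and agreement among animals would not expose that mistake, so I must test the ranking first.

1. I will get movies for both ages, matching the electrode sessions' anesthetic and dose where possible.
2. Within quasi-stationary segments, I will detect upward transitions. For calcium, I will filter at 0.1–5 Hz and take Hilbert-phase crossings of −π/2. For electrodes, I will threshold log multi-unit activity using its amplitude distribution. I will cluster transitions in space and time into waves.
3. I will turn arrival times T into local speeds, v = 1/√((∂T/∂x)² + (∂T/∂y)²), and compute planarity, P = ‖Σu‖/Σ‖u‖, from the phase optical-flow vectors u at the transitions.
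4. I will downsample the movies to 0.1, 0.2, 0.4, and 0.6 mm, restarting detection each time because the detected waves can change too.
5. I will plot speed, planarity, wave count, and interwave interval against spacing by age, comparing imaging with electrodes at 0.6 mm.
6. I will repeat with local minima as the detector, since detector bias may also differ between groups.

Only a ranking that persists toward fine spacing justifies fitting an age difference from these speeds. If the curves cross, I will tell the modelers that the ordering is scale-dependent and does not establish stronger connections. Evidence for reversals is thin, no universal correction exists, and calcium is not ground truth.

Should the movies prove unusable, I will supply apparent speeds at 0.6 mm and flag unresolved complexity as an alternative. Coarsening the grid further could reveal sensitivity, but a stable result would not exclude finer structure.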